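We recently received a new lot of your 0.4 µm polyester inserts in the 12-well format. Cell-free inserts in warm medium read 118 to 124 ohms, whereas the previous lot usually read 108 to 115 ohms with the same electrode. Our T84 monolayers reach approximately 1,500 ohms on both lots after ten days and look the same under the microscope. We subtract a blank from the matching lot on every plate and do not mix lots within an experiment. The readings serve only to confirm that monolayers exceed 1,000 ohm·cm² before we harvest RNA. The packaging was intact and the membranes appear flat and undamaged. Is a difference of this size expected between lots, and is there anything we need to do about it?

Yes, a difference of this size is normal between lots, and you do not need to change anything. Small variations in pore density and membrane thickness can shift the blank by around 10 ohms, as can medium temperature and electrode position. Your matching-lot blank already corrects for it.

Taking the usual 1.12 cm² growth area for a 12-well insert, and treating 1,500 ohms as your raw reading:

- The previous lot, with a blank of about 112 ohms, gives roughly 1,555 ohm·cm².
- The new lot, with a blank of about 121 ohms, gives roughly 1,545 ohm·cm².

The two differ by less than 1%, which is smaller than the usual variation between repeat readings, and both are comfortably above your threshold. The matching appearance and ten-day resistance also indicate that the cells are growing equally well on the new inserts.

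For a quick check at the bench, a raw reading of about 1,020 ohms or more meets your 1,000 ohm·cm² criterion on either lot. It would only be worth contacting us if blanks began to scatter by several tens of ohms within a plate, or if monolayers repeatedly fell short on one lot alone. You can go ahead with the new lot and harvest your RNA as usual.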